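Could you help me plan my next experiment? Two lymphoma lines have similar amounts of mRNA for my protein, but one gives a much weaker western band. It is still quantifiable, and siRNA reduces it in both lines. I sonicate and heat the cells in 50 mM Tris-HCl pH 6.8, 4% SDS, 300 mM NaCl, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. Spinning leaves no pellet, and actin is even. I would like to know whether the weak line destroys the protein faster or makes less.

Go straight to the turnover experiments. Extraction is a concern when a transcript-rich sample gives little or no band in SDS buffer without added salt, because some target may go unrecovered. Your buffer already contains 300 mM NaCl and leaves no insoluble material, so keep it throughout this plan.

1. Seed both lines at matched densities and use them during exponential growth. Run a lysate dilution series to find a loading at which the weaker band can fall severalfold and remain measurable.
2. Treat each line with MG132 or vehicle. A reasonable starting point is 10 µM, with harvests at 0, 2, 4 and 6 hours.
3. In separate cultures, block translation with cycloheximide, starting at about 50 µg/mL. Collect at 0, 0.5, 1, 2, 4 and 6 hours.
4. Monitor viability and end each series before the cells begin dying. Lymphoma lines vary in sensitivity, so you may need lower doses or shorter treatments.
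5. Blot equal cell equivalents for your target, actin and a short-lived control such as MYC. MYC should rise with MG132 and fall with cycloheximide. If it does not, resolve that before interpreting your target.
6. Quantify unsaturated bands, normalize to actin, and express each series relative to its own starting value. Repeat with independent cultures.

Faster decay in the weak line, together with accumulation after MG132, points to increased proteasomal degradation. Faster decay without that accumulation would make me consider another route, such as lysosomal turnover.

If the protein is scarce but stable and does not build up with MG132, reduced translation becomes the better explanation. That inference is indirect, and a short chase cannot distinguish two long half-lives. To measure synthesis itself, follow up with a brief metabolic pulse label and immunoprecipitation.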